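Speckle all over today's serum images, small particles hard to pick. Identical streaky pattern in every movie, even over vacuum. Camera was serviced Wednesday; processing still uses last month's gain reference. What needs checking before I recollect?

The old gain reference is almost certainly behind the streaks, since a fixed pattern over vacuum comes from the camera or its correction. If you saved raw movies without gain correction, you may only need to reprocess. I'd check in this order.

1. Get a reference taken after the service. Ask the facility for one, or acquire fresh dark and gain references over vacuum, with the camera at stable temperature, in your collection mode and at the recommended dose rate. Update the defect map too.

2. Check how it is applied. Servicing can change image orientation, and a wrong flip, rotation or gain inversion leaves similar patterns. Make sure movies already corrected during acquisition aren't being corrected twice.

3. Reprocess 10 to 20 movies with the old and new references. Also sum the gain-corrected vacuum frames without alignment, which should give featureless noise. If the pattern survives, try the eight flip and rotation combinations.

4. If a fresh vacuum exposure is still streaky with new references, send it to the facility manager or engineer and hold off collecting, as that suggests a readout or hardware fault.

5. Once vacuum looks flat, reassess the speckle. Graininess confined to the ice is probably albumin and other serum proteins, which readily hide small particles, even after washing on a 100 kDa filter. Try a dilution series of 1:10, 1:30 and 1:100, or use size exclusion if your targets become too sparse, keeping the later fractions if you want LDL or HDL. Also check for thick ice, and aim for about 2 to 3 µm underfocus and 40 to 50 electrons per square ångström.

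If no suitable reference exists, you can estimate one from several hundred or more of today's raw movies with relion_estimate_gain. Then rerun motion correction, CTF estimation and picking from scratch, because fixed patterns can pull frame alignment towards zero motion. I'd only recollect if the pattern can't be removed or the corrected images show that the sample itself is too crowded.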